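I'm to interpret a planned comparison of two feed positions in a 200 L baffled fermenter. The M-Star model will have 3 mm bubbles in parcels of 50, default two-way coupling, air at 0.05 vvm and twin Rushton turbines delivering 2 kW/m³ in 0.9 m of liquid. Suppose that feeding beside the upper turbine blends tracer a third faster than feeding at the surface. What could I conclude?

Some of the bodies pushing on this liquid are handled collectively, which can leave part of their force out. That distorts a flow to the extent that it depends on them for its motion.

In a pilot airlift the dependence is total. There, M-Star's default square-root scaling makes parcels of 50 give about half the circulation, with little sign of trouble in kLa.

What drives my tank? The superficial gas velocity is about 0.75 mm/s, so rising air supplies roughly 7 W/m³, against 2,000 from the turbines. The impellers set the circulation, and the parcel rule doesn't scale their force. I could therefore read the result in the ordinary way, as showing that the submerged position blends faster under these conditions. I'd keep the settings and recommend feeding beside the upper turbine.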